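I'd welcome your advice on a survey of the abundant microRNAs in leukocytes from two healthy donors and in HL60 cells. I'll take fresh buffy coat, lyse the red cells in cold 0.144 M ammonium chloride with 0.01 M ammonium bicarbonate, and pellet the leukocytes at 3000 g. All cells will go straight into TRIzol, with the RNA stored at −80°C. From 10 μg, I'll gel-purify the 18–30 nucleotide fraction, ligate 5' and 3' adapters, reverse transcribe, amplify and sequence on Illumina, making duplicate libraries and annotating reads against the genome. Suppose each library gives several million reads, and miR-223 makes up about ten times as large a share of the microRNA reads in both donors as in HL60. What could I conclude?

The detail that stands out is your use of red cell lysis, which keeps the granulocytes that a density gradient would largely remove. Your donor samples will probably be around half to two-thirds neutrophils, and miR-223 rises strongly as granulocytes mature. HL60 cells are arrested at an early myeloid stage, so a much larger share in the donors makes good biological sense.

Could the preparation have manufactured the difference? Spinning at 3000 g will bring down some platelets, which also contain miR-223. However, each platelet carries only a tiny fraction of a leukocyte's RNA, and your leukocytes are already a rich source of this microRNA, so carryover is unlikely to account for a tenfold gap. Any residual red cell material would mainly add microRNAs such as miR-451, lowering the miR-223 share in the donors. Ligation bias affects the percentage you measure, but it acts on the same sequence in every library and largely cancels in the comparison. With several million reads, counting error for an abundant microRNA is trivial.

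Provided the duplicates agree, you can conclude that miR-223 makes up roughly ten times more of the microRNA pool in these donors' leukocytes than in HL60. For a survey of abundant microRNAs, that is a sound result, and seeing it in both donors makes an individual quirk unlikely. Report each donor separately as reads per million microRNA reads, with the duplicate values shown, and describe the difference as relative abundance in mixed blood leukocytes versus HL60. The natural interpretation is the contrast between mature myeloid cells and an immature myeloid line, consistent with miR-223's association with granulocyte differentiation.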